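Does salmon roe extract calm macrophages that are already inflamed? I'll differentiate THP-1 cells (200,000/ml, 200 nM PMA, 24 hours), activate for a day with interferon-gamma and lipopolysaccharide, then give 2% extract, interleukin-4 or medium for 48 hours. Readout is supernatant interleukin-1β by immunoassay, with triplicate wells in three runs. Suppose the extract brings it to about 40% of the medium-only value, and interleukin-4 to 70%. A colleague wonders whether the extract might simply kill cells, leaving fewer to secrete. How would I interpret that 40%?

If this result later proved misleading, what would my medium and interleukin-4 wells have missed? Neither contains extract, so I need to consider what it alone might do.

Killing is the obvious candidate. To explain the result through cell number, I would need to lose roughly 60% of the macrophages early, or more if they died later. That would be conspicuous in an adherent culture. These cells are also already primed and contain pro-interleukin-1β, so inflammatory or lytic death tends to release the cytokine and often raises the reading. Quiet, early apoptosis remains possible, but nothing given suggests that 2% extract would cause it on that scale.

The less visible possibility is that extract components degrade the cytokine or interfere with its detection. They would have to remove more than half the signal. With dilute extract, presumably in serum-containing medium, and a fairly protease-resistant mature cytokine, I think that is less likely than reduced release. Incubating a known amount of interleukin-1β with and without extract for 48 hours, without cells, would check it.

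I would read the 40% as a probable real reduction of about 60% in interleukin-1β output from already activated macrophages, compared with 30% for interleukin-4 at the dose used. I would count viable attached cells at harvest to answer my colleague directly, expecting them to be broadly preserved. The result supports calming of this particular output, although one cytokine wouldn't establish a wholesale switch to a repair phenotype.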